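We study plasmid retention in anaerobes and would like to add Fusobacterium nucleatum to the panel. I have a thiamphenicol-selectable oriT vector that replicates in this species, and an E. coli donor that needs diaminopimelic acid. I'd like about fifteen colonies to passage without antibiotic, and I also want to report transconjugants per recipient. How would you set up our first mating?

Size the mating for a rare event, starting with about 1.5 × 10^9 recipients per condition. That is fifteen colonies divided by 10^-8. In the close relative F. animalis, untreated isolates give 10^-8 to 10^-7 transconjugants per recipient, and I would borrow the low end as a first assumption. At that rate, a routine small spot usually yields nothing.

In F. animalis 7_1, brief ethanol exposure increases the per-recipient figure about fourfold, while a 42°C heat shock gives no significant gain. Ethanol's benefit is untested for your species, so build a comparison into this first run.

Split replicate cultures into equal portions. Give one 12% (vol/vol) ethanol for 15 minutes and the other a mock treatment, heating neither. Wash both, mix with donor, and mate anaerobically for 18–20 hours. Plate everything on 5 µg/mL thiamphenicol without diaminopimelic acid.

Compare total colonies, because killing recipients could inflate the ratio you plan to report. Take your fifteen clones from these plates, and keep ethanol for later matings if it raises the total, dropping it otherwise.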